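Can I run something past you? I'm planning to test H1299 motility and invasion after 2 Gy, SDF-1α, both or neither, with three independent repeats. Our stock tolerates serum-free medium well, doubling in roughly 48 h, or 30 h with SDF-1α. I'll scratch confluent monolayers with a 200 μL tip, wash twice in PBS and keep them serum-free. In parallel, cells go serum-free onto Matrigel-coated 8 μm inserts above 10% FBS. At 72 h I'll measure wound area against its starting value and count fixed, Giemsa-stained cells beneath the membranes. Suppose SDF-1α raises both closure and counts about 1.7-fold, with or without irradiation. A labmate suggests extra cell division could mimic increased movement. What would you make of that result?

Your doubling times let us put a number on your labmate's idea. Over 72 h, untreated cells double 1.5 times, increasing about 2.8-fold, while cells with SDF-1α double 2.4 times, increasing about 5.3-fold. That gives roughly 1.9 times as many cells, enough to cover your whole 1.7-fold effect. Serum starvation doesn't protect you, because those are already serum-free rates.

Crowding may slow division within the monolayer, but cells at the scratch edge have room to divide. On the inserts, cells can multiply both before and after crossing. Serum from below may narrow the growth difference, but the two assays still share the confound, so their agreement offers little reassurance. Nor will 2 Gy stop H1299 dividing for three days.

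I would conclude that SDF-1α increases closure and cell numbers beneath the membrane, but that this doesn't establish increased motility or invasion, since division could explain much or all of it. Repeat with division blocked in every arm, using a mitomycin C dose that holds numbers steady without killing the cells. Read scratches at 12–24 h and inserts at about 24 h, with parallel cell counts in matching media. Tracking individual cells by time-lapse would test movement directly.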